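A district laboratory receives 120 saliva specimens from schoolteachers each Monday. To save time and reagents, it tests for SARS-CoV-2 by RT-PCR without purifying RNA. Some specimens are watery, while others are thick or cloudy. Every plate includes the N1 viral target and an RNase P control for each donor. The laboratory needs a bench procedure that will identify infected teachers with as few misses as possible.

Heat the specimens at 95 °C for 30 minutes, cool them closed, and mix with an equal volume of 2× TBE-Tween. This is the final mixing step. Rack the tubes upright at room temperature and allow at least five minutes for sedimentation. With the tip well above the solids, transfer 5 µL into 15 µL of master mix. A disturbed tube must settle again.

Although uneven specimens are usually homogenized before sampling, doing so here can increase Ct and produce false negatives. The likely cause is carryover of inhibitory particles.

Sedimentation does not eliminate misses. Roughly one virus-containing specimen in ten, and possibly more, may still read negative. Neither a clear appearance nor normal RNase P amplification excludes this. When infection remains likely, extract RNA or obtain a swab.

The supporting evidence is narrow, and findings differ among laboratories. Before adopting the procedure, spike a few dozen separate negative salivas with inactivated virus at about a million copies per mL, process them, and compare replicate results from mixed and settled aliquots. Validate centrifugation separately if it is to replace standing.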